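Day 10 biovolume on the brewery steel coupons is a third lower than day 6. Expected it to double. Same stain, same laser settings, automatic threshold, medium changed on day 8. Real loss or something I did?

It could well be real, with sloughing after the day 8 medium change my first suspect. Rule out the automatic threshold first, though, because that needs no new samples.

1. Biofilm may have detached. Draining, refilling or a sudden nutrient change can shed older growth, as can rinsing before staining. Look for bare patches, torn edges and greater variation between fields. Next time, exchange the medium slowly at the same temperature and keep the coupons submerged.

2. The threshold may have moved. Identical laser settings don't give identical cutoffs, and a few bright clusters can raise the cutoff enough to exclude dimmer cells. Compare the values chosen on each day, rerun both sets with one fixed threshold and overlay the masks on the raw images. If the drop disappears, it was the analysis.

3. You may be missing the deeper cells. Thicker biofilm stains more slowly and scatters more light, and even thin, patchy growth can contain clusters that stain only on the outside. In side views through the largest clusters from both days, look for hollow shells or bright tops fading towards the steel, and check that the stacks cover the full height. Dark cores may be unstained cells or real cavities, so treat biovolume as a lower bound if you see them. Try doubling the staining time, and increase laser power with depth if the fading persists.

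The best independent check is to scrape and sonicate a spare coupon, or ideally part of an imaged one, then measure total cells or protein per square centimetre against day 6 material, if you kept any. A fall in both that and biovolume supports real loss, while a rise suggests imaging is missing growth. Also compare individual coupons, since a third can be within normal scatter, and a biofilm that has plateaued by day 6 won't double.

If it remains unclear, repeat with three coupons each on day 6, just before and after the day 8 change, and on day 10. Save the spent medium and rinses, because flakes or a jump in cell numbers will show when the biofilm came off.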